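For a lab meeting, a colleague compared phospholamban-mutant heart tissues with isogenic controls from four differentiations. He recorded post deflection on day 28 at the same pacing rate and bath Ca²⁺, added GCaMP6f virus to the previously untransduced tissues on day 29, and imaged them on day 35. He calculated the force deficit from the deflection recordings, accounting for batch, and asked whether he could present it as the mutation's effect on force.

Check the order of events first: force was recorded before any tissue received the sensor. GCaMP6f can distort a genotype comparison when it is expressed during culture, because sustained Ca²⁺ buffering may strengthen mutants and weaken controls. It cannot have influenced a measurement taken the day before transduction. His ordinary analysis is therefore right, and this question needs no additional vector arms. He should present 1 − (mean mutant force / mean control force) from day 28, with its confidence interval, as the mutation's force deficit in this background.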